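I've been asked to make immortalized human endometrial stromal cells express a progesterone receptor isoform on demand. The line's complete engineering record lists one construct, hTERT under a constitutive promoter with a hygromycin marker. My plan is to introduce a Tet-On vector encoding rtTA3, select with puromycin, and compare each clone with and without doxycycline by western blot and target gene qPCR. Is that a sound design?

Everything rests on the untreated wells being off, so I should think about the host as well as the vector. I would worry if it had been immortalized with Tet-Off. In a granulosa line made that way, Tet-On clones can express with no doxycycline added, probably because the old activator, tTA, binds the new promoter.

My cells got their hTERT from a constitutive promoter, and that construct is their whole history. They carry no Tet regulator, so the rtTA3 I introduce will be the only one. I have no reason to hunt for tTA or to change switches.

That leaves the routine leak check. I'll grow each clone in tetracycline-free serum, treat half with doxycycline, and blot both halves next to parental cells. I'll keep clones whose untreated receptor level resembles the parent's and whose treated level is well above it.

The design is sound. I'll start the transfections and use untreated cells from those clones as my off controls.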